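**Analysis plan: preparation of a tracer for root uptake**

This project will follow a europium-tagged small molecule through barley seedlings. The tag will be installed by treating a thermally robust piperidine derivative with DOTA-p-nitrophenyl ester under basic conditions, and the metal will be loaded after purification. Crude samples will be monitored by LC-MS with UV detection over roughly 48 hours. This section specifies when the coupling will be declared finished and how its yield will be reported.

Any mixture containing p-nitrophenyl adducts of the conjugate will be stirred at 70 °C for 3 hours before purification or yield assessment. Loss of amine is an insufficient endpoint, because the chelator can carry up to three extra, heat-labile p-nitrophenyl groups. Treating these species as impurities would sacrifice their whole share of the tracer.

After amine consumption, we will extract ions corresponding to M = amine + 386.18 + 121.02n (n = 0 to 3). Heating will be omitted if only n = 0 is found. Otherwise it will precede solvent removal and acidification, so that base is still present.

Completion will mean disappearance of n = 1 to 3 with growth of n = 0. Liberated p-nitrophenol will not count, since unused reagent also produces it. Persistent adducts will prompt further heating and hourly sampling, ending if degradation appears.

Yield will be reported after C18 HPLC and freeze-drying. Because the size of the benefit is not established, we will estimate it from traces taken before and after heating, noting that UV areas overweight the adducts.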